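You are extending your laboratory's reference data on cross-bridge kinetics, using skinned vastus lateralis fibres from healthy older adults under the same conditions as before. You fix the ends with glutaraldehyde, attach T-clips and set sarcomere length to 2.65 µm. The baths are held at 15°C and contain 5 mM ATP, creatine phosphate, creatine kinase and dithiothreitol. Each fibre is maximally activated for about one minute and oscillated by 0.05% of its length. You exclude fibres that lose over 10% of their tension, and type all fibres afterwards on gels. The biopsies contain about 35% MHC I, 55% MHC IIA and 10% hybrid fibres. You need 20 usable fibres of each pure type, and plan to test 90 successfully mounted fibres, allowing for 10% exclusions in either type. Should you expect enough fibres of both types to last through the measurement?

Ninety mounted fibres should give me about 31 or 32 of type I and about 50 of type IIA. After 10% exclusions, that leaves roughly 28 and 45. Type I is the tighter case, and since I only learn the types afterwards, I have to allow for an unlucky draw. The binomial standard deviation of its usable count is about 4.4, which puts the chance of falling below 20 near 2%.

Could the exclusions fall much more heavily on one type? Fast fibres consume ATP more quickly and tend to lose sarcomere order more readily during sustained activation. However, one minute at 15°C is a modest demand, and 5 mM ATP with a regenerating system guards against depletion in the core. Dithiothreitol limits oxidation, while the fixed ends reduce damage at the clips. The oscillation amounts to less than a nanometre per half-sarcomere, far too little to cause stretch injury. Besides, I would have to lose about 60% of the IIA fibres to bring their expected count down to 20, and losses on that scale could hardly have escaped notice when the laboratory collected its earlier data under these conditions.

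The fibres I mount may also differ from the biopsy as a whole, because thin or fragile ones break during dissection. In older muscle, atrophy mainly affects type II fibres, so this would probably shift my sample towards type I, where extra numbers are welcome. Breakage before mounting does not reduce my total either, since all 90 are counted after that step. Hybrids are already allowed for, and typing every fibre means that the rejected ones will show me the actual exclusion rate for each type.

Even if type I exclusions doubled to 20%, I would expect about 25 usable fibres and reach the target roughly nine times in ten. Variation between donors adds some uncertainty, but nothing here suggests that it would consume the margin. I expect enough fibres of both types, and I will test the 90 as planned.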